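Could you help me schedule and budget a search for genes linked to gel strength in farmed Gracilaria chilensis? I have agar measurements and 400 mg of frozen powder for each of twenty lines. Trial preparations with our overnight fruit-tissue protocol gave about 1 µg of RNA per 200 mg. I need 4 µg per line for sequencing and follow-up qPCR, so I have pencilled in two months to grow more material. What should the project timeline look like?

Hold off on regrowing, because your existing powder may be enough. An overnight fruit protocol is probably CTAB with lithium chloride, which recovers RNA poorly from agar-producing reds. Fast guanidine lysis followed by silica binding usually improves recovery around fourfold or more, often with better integrity. The extra handling of CTAB pays off chiefly in browns rich in phenolics, and polysaccharide content is no reason to retain it or to budget for specialist kits.

1. In week one, run a standard guanidine-based plant column kit on three 150–200 mg portions of one spare batch, adding buffer while the powder is still frozen. This check matters because evidence across species and seasons is limited.
2. Confirm that two portions would supply your 4 µg after DNase treatment, and that 28S/18S reaches 1.0.
3. In week two, extract every line identically, mixing strong-gel and weak-gel lines within batches. Reserve an aliquot for qPCR and submit the rest.
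4. Regrow only if recovery remains inadequate, and then resample all lines together and remeasure their agar.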